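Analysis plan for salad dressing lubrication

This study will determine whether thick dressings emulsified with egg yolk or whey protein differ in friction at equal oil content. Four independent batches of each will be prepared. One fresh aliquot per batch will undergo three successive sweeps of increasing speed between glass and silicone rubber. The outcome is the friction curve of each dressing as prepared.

The conventional choice would be to discard sweep one as running-in. However, sliding may release an oil film that lowers subsequent friction differently for each emulsifier. Our primary curves will therefore use sweep one exclusively, summarised at each speed by the mean and standard deviation across batches.

Second and third sweeps will be averaged separately to assess shear stability, alongside each aliquot's relative peak reduction, (peak 1 − peak 3)/peak 1. Because support comes chiefly from model spreads, we will check for coalescence by microscopy of unused and tested dressing.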